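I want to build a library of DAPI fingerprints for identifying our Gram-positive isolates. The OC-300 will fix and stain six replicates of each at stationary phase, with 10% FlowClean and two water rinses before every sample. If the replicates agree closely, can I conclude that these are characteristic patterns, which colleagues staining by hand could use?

All six replicates will incubate on surfaces that have just had the same chemical treatment. If that treatment affects specimens, it can affect them all alike, so agreement won't expose it.

FlowClean at 10% or above can reshape a DAPI fingerprint, probably because some protease and detergent escape the rinses. Which of your isolates are vulnerable is unknown. You could catalogue a reproducible artefact, and your colleagues would then fail to recognise the very same organism.

Make the wash 1% in ultrapure water and keep both rinses. Before accepting an entry, check that its DAPI versus forward-scatter pattern matches manual preparation and water-only washing. About 1–4% of the previous sample will still come through, so run each isolate's replicates together and leave the first out of the library.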